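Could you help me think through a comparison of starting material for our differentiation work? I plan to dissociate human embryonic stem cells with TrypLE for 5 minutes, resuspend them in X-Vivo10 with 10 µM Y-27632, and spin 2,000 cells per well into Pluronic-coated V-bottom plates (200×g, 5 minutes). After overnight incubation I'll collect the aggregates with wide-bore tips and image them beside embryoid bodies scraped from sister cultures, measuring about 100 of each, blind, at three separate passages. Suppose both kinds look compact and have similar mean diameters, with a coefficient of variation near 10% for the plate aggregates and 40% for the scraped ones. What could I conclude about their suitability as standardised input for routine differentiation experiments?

Let's start with what those spreads mean for the cells. Volume scales with the cube of diameter, so a 10% coefficient of variation in diameter gives us roughly 30% in volume. At 40%, bodies one standard deviation either side of the mean differ about twelvefold in volume. That matters because cell number affects oxygen supply, internal signalling and exposure to added factors.

Could our handling have manufactured the difference? We might lose small aggregates during collection, or let some fuse before imaging. But to turn a true 40% into 10%, we would have to discard a large share of the population. With one aggregate per well, wide-bore tips and prompt imaging, that is unlikely, and counting recovered aggregates against wells would reveal it. Fusion would tend to broaden the plate distribution anyway.

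We should also ask whether equal diameters conceal different material. The plate aggregates have been through single-cell dissociation and Y-27632, whereas the scraped ones retain their colony contacts. Dead cells or loose packing could inflate their size. However, a short TrypLE treatment followed by overnight ROCK inhibition is a mild, routine way to aggregate these cells, and extensive death would usually give us ragged clumps and debris. Compact aggregates at three passages argue against a problem large enough to undo the comparison, although the two preparations need not have identical lineage preferences.

So we can conclude that the plate method gives substantially more uniform starting material at a similar mean size, and is the better choice as standardised input for routine differentiation. Provided the mean also holds steady between passages, we can adopt it with cell number, medium and aggregation time fixed. We have not measured lineage yield or its reproducibility, so those claims would come from the differentiation runs themselves.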